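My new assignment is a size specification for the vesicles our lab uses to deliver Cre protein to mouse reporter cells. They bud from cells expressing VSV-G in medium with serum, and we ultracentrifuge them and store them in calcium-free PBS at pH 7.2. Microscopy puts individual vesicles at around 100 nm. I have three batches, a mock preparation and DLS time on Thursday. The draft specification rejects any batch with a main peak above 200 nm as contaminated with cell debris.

That rule could reject good material. Lentiviral vectors bearing this same glycoprotein clump to roughly 400-500 nm once purification leaves them short of serum protein. I don't know that vesicles behave alike, and the proposed glycan mechanism is uncertain, so I need to find out before choosing a cutoff.

I will start with unfiltered batches, buffer and mock, holding attenuation and measurement position constant. My key experiment will cross several vesicle dilutions with serum levels from zero to 10%, all below pH 7.4. If the large peak shrinks relative to the small one as serum per vesicle climbs, reversible clustering is likely.

Serum's own scattering could mimic that shift. I will therefore include serum blanks and see whether treated samples keep their signal after a 0.2 µm filter. I will also try removing the large peak with anti-VSV-G antibody and magnetic beads, which would argue against unrelated debris.

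My specification will fix serum-to-vesicle ratio, pH, calcium and standing time. I will assess Cre delivery separately, since clusters might remain active.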